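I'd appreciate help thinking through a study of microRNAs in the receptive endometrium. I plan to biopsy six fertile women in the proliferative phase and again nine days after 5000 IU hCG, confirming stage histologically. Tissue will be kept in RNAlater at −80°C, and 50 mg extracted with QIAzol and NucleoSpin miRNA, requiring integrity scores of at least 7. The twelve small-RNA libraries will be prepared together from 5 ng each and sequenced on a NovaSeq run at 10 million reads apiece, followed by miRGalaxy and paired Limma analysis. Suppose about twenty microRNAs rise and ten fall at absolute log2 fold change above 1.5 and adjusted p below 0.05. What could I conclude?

The natural reading is that these thirty or so microRNAs differ in relative abundance between proliferative and receptive-phase endometrium, each by an estimated 2.8-fold or more. Each woman serves as her own control, histology confirms the stage, and the adjusted p values account for testing many microRNAs.

What might undo that is technical bias, since small-RNA libraries made from 5 ng do not represent every sequence equally. Adapter ligation and PCR favour some microRNAs, and closely related sequences can be hard to assign during counting. To create a phase difference, however, those effects would have to act differently on the two sets of biopsies. They depend mainly on sequence and protocol, so a microRNA captured poorly in one phase is captured about as poorly in the other, and the bias largely cancels in the fold change. Your samples also share the extraction method, integrity threshold, library batch, sequencing run and analysis, leaving no evident processing difference that tracks phase. Low input adds noise for rare microRNAs, but ten million reads is ample for moderately expressed ones. With routine low-count filtering, random noise is very unlikely to produce thirty shifts of nearly threefold that are consistent across six women.

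The straightforward reading therefore holds. You could conclude that about twenty microRNAs are relatively more abundant, and ten less abundant, in whole endometrial tissue from fertile women at hCG+9 than in the proliferative phase. That gives you a microRNA signature associated with the receptive phase and a sound set of candidates to test for roles in implantation.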